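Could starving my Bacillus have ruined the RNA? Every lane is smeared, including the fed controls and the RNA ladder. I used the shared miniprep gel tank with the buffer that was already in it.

Starvation is very unlikely to be the cause. The ladder never met your cells and it smeared too, so the gel is the main suspect. Miniprep tanks pick up RNase A from the resuspension buffer, and your RNA may be perfectly good in its tubes.

Clean the tank, tray and comb with an RNase decontaminant, or wash with detergent and soak in 3% hydrogen peroxide for ten minutes, then rinse with RNase-free water. Make a fresh 1 to 1.2% gel and fresh running buffer. Use a new ladder aliquot and new loading dye, since contaminated dye would also affect every lane.

Heat about 500 ng of RNA in formamide loading dye at 70°C for five minutes, chill on ice, and run at around 5 V/cm. Try just the ladder, one fed sample and one starved sample first. Sharp 23S and 16S bands, with the upper one brighter, mean you can carry on.

If the ladder still smears, check the samples on a Bioanalyzer or TapeStation before discarding anything. If the ladder is sharp but both samples smear, extract again with faster harvesting and lysis, using a stabiliser or snap-frozen pellets. Only if the starved sample alone is degraded would I consider real rRNA breakdown during starvation. Keep the stocks at minus 80°C meanwhile.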